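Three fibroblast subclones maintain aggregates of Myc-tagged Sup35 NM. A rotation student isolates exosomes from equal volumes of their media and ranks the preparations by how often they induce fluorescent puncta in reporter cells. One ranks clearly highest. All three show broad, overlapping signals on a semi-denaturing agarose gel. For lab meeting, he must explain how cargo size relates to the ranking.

**1. Which measurement is missing, and why?**

He needs a profile of small oligomers, which his gel either dissociates or resolves badly. He should suspend whole exosomes in PBS at equal NM concentrations and add one volume of fresh 0.015% glutaraldehyde to two volumes of sample. Cross-linking proceeds at 0.005% for 15 minutes at 37°C, without detergent. Tris quenching, SDS-PAGE, and an anti-Myc blot follow. Dividing a band's apparent mass by the monomer's estimates its subunit count.

**2. Why is lysate with soluble NM an insufficient negative control?**

It checks that the reagent leaves free NM monomeric, but says nothing about packaged NM. Exosomes from those same cells can yield a diffuse smear, possibly from close packing. He must cross-link them too and judge his subclones against that lane.

**3. If the best inducer contains more small oligomers, is the ranking explained?**

No, that would be an association, and support for a causal link is limited. Equal volumes of medium can contain unequal numbers of exosomes, so he should count particles and repeat with independent harvests.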